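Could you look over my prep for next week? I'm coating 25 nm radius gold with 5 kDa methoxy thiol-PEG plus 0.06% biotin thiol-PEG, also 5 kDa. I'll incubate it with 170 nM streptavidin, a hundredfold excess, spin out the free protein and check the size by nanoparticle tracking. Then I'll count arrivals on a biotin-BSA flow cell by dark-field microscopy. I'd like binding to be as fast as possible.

Your biotin tether is no longer than the PEG around it. At your loading, that costs you about an order of magnitude in attachment rate, most likely because adjacent chains hide the biotin. Swap the methoxy PEG for 3 kDa, keeping the 5 kDa tether, the biotin fraction and the 170 nM streptavidin. If you can't change the coating, raise the protein to 1.7 μM to regain most of the activity. Sizing won't distinguish a good prep from a weak one, so accept the batch on its flow-cell capture rate.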